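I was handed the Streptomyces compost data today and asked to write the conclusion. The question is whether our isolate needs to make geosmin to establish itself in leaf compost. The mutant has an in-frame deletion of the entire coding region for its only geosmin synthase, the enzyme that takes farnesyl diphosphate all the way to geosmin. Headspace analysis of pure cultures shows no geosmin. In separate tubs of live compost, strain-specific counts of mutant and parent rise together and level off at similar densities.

Most people would start by comparing the counts and, finding no meaningful difference, call geosmin production dispensable. I should check whether anything here undermines that.

It would be unsafe if we had removed an early enzyme and left later ones working. Compost is full of organisms that might release an intermediate, and such a mutant could finish the product there while making none in pure culture. I would then want a downstream deletion in the same background, plus a feeding test.

But this synthase carries out the whole conversion from farnesyl diphosphate, and we removed all of it. The first dedicated enzyme is also the last. There is no remaining downstream enzyme for a neighbor to feed, and no later gene for me to delete.

So I will do the ordinary analysis, comparing log counts with tubs as the replicates and reporting the difference with its confidence interval. Provided that interval excludes a meaningful defect, I will write that the isolate does not need its own geosmin production to establish in this compost.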